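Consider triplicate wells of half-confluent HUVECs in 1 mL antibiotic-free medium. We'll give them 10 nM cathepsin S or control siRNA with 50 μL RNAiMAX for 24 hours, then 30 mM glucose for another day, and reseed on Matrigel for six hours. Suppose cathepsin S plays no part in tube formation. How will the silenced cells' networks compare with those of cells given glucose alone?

The silenced cells and the glucose-only cells share the high glucose and the Matrigel, but they differ in more than cathepsin S, because only the former undergo transfection. Equal networks would be expected only if that step were nearly harmless.

The deciding quantity is the lipid dose. A 1 mL well normally receives roughly 1 to 3 μL of RNAiMAX, so 50 μL is around twenty times the usual amount or more. With only 10 pmol of siRNA present, most of the cationic lipid is in excess. HUVECs are sensitive to such reagents, particularly at half confluence, and 24 hours of exposure should cause extensive membrane damage, detachment and death. Omitting antibiotics will not offset this. A further day in 30 mM glucose is unlikely to restore the survivors, so even reseeding equal viable numbers would probably leave cells that spread and connect poorly.

This injury does not cancel against glucose alone, since those cells never meet the lipid. It is shared with the control siRNA group, although two badly damaged cultures could look alike whatever cathepsin S does.

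The silenced cells should therefore form much sparser, more fragmented networks than the glucose-only cells, or almost none, despite cathepsin S playing no part. Control siRNA cells should look similarly poor. The remedy is to check whether 50 μL was meant to describe the diluted transfection mixture, titrate the neat reagent at about 1 to 3 μL per well, confirm viability and knockdown, and judge the effect against control siRNA.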